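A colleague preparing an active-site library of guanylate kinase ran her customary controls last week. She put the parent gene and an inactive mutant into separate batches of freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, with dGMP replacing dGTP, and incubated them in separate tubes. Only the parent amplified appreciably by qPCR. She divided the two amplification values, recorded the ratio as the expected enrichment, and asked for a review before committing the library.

These signals arise whenever a template has access to dGTP, whichever liposome made it. Her mutant had no producers nearby. In a library it will, and nucleotides may reach it despite their charge. Her ratio could therefore greatly overstate enrichment, even with every genotype individually enclosed.

She should add the missing condition by combining separately loaded parent and mutant liposomes 1:1 after the last thaw, with DNase outside. For each template, specific qPCR gives A = E^(Ct_start − Ct_end), E being the per-cycle multiplication factor. Mutant amplification above its unmixed control reveals cross-feeding, and A_parent/A_mutant within the mixture gives enrichment.

She should also begin with 30 mol% cholesterol to improve retention, using DOPC/DOPE/DOPG/cardiolipin at 35/25.2/8.4/1.4 mol% for the remainder. Enrichment may roughly double, but the evidence is slim, so she needs replicates with and without cholesterol. The better-enriching membrane wins if enough parent DNA is recoverable. Persistent feeding warrants diluting or sequestering escaped product and retesting.

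Before starting several library rounds, she should verify enrichment using premixed DNA and load less if it declines.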